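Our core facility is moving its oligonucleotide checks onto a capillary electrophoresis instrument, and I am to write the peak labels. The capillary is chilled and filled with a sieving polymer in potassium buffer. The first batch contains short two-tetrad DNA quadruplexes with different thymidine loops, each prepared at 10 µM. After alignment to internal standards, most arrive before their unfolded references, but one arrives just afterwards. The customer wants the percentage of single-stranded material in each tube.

Integrating is easy, but I cannot yet label the late peak. A sieving capillary responds to shape as a slab gel does, and on gels loop topology alone can slow a monomer beyond its unfolded strand. Counting everything late as multimer could condemn a wholly monomeric tube. Gel positions may not transfer exactly, so I need independently assigned standards.

I will equilibrate the material cold for a fortnight and request imino NMR. Several of eight peaks above 12.0 ppm, all lost immediately in D2O, would indicate one strand. Signals mainly under 11.7 ppm, some surviving overnight, would indicate more.

NMR uses far more concentrated DNA, which promotes association. I will therefore ask for a tenfold drop in DNA and a separate tenfold drop in potassium, since monomer peaks gain share on dilution. At our own 10 µM, I will run heating and cooling ramps at 295 nm and 0.2°C per minute. Hysteresis would suggest multimers, though its absence is only supportive.

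Until those agree, I will report the peak's area without a strand number.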